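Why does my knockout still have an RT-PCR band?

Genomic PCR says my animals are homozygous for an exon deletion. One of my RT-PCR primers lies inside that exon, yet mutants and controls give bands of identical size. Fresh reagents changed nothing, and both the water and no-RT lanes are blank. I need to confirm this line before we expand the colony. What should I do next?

Your animals may well be true knockouts. Find out which locus made the band before you give up on them.

Mammalian genomes carry retrocopies, which are spliced mRNAs that were copied into DNA and inserted elsewhere. A young one can contain both your primer sites at the original spacing, and your deletion leaves it untouched. If it is transcribed, you get exactly this gel. More DNase will not remove its RNA, and junction-spanning primers will not help because it has the junctions too.

1. Start by running BLAST or BLAT against the genome with the mature mRNA. Look for hits without introns, even ones buried in another gene's intron. Try other assemblies, since references can miss copies, and do not treat a missing expression record as silence. If you lack sequence resources, try intron-spanning primers on genomic DNA and look for a cDNA-sized band.

2. Line up the hits with your gene, UTRs included. Pick an enzyme that cuts only your gene's amplicon, or redesign the primers to end on distinguishing bases at their 3' ends.

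3. Compare both genotypes with and without digestion. The decisive result is that controls produce fragments while mutants retain only uncut product. Digest pure parental product alongside to show that cutting was complete. Some uncut material in controls may be heteroduplex.

4. Clone the mutant band and sequence several colonies, as multiple copies may contribute. Real variants will match a genomic locus, unlike polymerase errors. If you recover your actual gene, investigate contamination, genotyping mistakes or incomplete deletion.

5. Keep verifying RT dependence. Cap-dependent 5' RACE can test whether a copy has its own capped transcript.

Also amplify from outside the deletion to catch exon skipping. How common transcribed copies are as a cause is not well established, and finding their RNA does not tell you whether they make protein or compensate.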